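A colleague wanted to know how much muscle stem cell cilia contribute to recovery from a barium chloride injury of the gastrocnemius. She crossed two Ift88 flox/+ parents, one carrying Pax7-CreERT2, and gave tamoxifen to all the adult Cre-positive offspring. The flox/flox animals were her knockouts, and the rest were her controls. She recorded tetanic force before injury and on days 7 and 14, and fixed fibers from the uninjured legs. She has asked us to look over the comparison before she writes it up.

The words to notice are "the rest." In this cross, about two thirds of those mice are Cre-positive flox/+, and tamoxifen removed one Ift88 copy from their stem cells. Losing one copy can reduce both ciliation and regeneration, so most of her reference group may be partly impaired.

If heterozygotes make up a fraction p of the controls and have a fraction h of the knockout deficit, she measures only (1 − ph) of the true difference. Should they fall halfway between the other genotypes, she loses a third of her effect.

She should revise the work as follows.

1. Regroup the mice by genotype, which matters more than anything else here. Compare knockouts only with tamoxifen-treated, Cre-positive +/+ littermates, and show heterozygotes separately.
2. Divide each animal's force on days 7 and 14 by its own baseline. Compare groups on each day, since controls may not have recovered fully either.
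3. Stain about 20 uninjured fibers per mouse, from at least four mice per genotype, for PAX7, detyrosinated tubulin and FOP. Require a tubulin-positive shaft, because FOP remains when the cilium is gone. Score cilia as absent, under 1 µm or longer, and compare percentages per mouse.
4. Estimate h as (control − heterozygote)/(control − knockout).
5. Check whether enough true controls remain. For 80% power at 5% significance, each group needs n ≈ 16(SD/difference)², with her regrouped data serving as a pilot. Each required genotype is one pup in eight, so a new cohort takes about 8n pups.

The evidence on heterozygotes is thin, and the size of their deficit is uncertain, so her own estimate is worth reporting. Even if her few heterozygotes do not differ significantly from the +/+ mice, she should keep them apart, because a small sample can easily miss a partial loss.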